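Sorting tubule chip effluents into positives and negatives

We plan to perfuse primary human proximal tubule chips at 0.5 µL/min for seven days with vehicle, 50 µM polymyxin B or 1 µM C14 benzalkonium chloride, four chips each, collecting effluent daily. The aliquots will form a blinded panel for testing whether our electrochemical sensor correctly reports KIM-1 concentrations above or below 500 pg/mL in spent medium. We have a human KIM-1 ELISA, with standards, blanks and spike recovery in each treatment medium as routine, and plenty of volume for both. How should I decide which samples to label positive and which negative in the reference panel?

Start from what the sensor is claiming, which is that a tube contains more or less than 500 pg/mL KIM-1. Treatment is several steps removed from that. A compound has to injure the cells, the survivors have to express and shed KIM-1, and the shed protein is then diluted into about 720 µL of effluent a day. Mild injury may never cross your cutoff, severe injury may leave too few cells to shed much, and cultured primary tubule cells can release plenty with vehicle alone. Neither treatment nor day can supply the label, though you needn't know whether either compound worked if you measure each sample.

Could the ELISA itself mislead you? Polymyxin B and benzalkonium are both cationic amphiphiles and could conceivably disturb antibody binding, but your blanks and spike recovery in each treatment medium address exactly that. If they disturb only the electrode, that is a real sensor failure which the panel ought to expose. A strong sample could also flatten out at the top of the standard curve, but provided 500 pg/mL falls within the working range at your dilution, that sample is still unambiguously positive.

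Damaged cells might release some membrane-bound KIM-1 alongside the shed ectodomain, and the two assays might see those forms differently. However, the soluble ectodomain should dominate in effluent, and nothing you describe suggests a discrepancy large enough to warrant a second reference method. The remaining uncertainty is ordinary imprecision near the cutoff, where a reading of 490 cannot reliably be distinguished from 510.

I would label every chip-day sample by its own ELISA result, positive above 500 pg/mL and negative below, using a matched aliquot and keeping the key from the sensor operator. Before unblinding, define a narrow borderline band from the ELISA's precision and report those samples separately. A vehicle sample at 800 is a positive, and a polymyxin sample at 200 is a negative. I'm confident that is the right reference for your question.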